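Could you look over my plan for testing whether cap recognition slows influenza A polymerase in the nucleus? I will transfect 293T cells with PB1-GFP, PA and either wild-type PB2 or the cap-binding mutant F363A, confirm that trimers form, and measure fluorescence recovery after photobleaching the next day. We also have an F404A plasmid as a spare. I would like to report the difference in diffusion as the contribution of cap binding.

Add an RNA polymerase II (Pol II) blot first. With at least one influenza A polymerase in 293T cells, F363A assembles normally, yet loses most Pol II association and moves about fourfold faster. F404A resembles wild type, but retains cap-dependent reporter expression in another strain background.

Purify complexes through tagged PB1 at 42 h, beside wild type and a mock, and blot for PB2 and serine-5-phosphorylated Pol II. If either drops, change mutants. Base your comparison on a mutant that keeps both and loses activity in direct cap-binding and minigenome assays.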